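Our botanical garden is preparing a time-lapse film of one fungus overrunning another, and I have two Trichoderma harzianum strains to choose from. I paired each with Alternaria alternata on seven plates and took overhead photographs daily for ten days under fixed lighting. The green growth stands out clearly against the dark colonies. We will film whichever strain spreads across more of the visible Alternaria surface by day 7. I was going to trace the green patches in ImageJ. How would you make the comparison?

The deciding detail is that you are choosing on visible spread. Coverage can mislead when it stands in for the amount of Trichoderma in a colony, because a camera misses mat thickness and hyphae running along the agar below the host. For that purpose, one would collect the entire colony and quantify Trichoderma DNA by absolute qPCR. Your film depends only on what an overhead camera sees, so go ahead with the tracing.

1. Rename the day 7 images to conceal the strains.
2. Outline each Alternaria colony, consulting earlier frames wherever its edge is obscured.
3. Mark the overgrowth inside that outline, applying the same color rule to every image.
4. Compute coverage as 100 × overgrown area / colony area.
5. Compare the seven values per strain with Welch's t-test, and report the difference with a confidence interval.

Choose the strain with greater coverage. If they are close, take the one that varies less between plates, since it is more likely to perform during filming.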